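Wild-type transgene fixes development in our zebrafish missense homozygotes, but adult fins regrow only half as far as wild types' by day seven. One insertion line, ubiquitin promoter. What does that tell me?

It shows the transgene is sufficient for development, but you can't yet say why regeneration lags. My best bet is too little expression in the adult regenerate. Single insertions can be weak or silenced in adult tissue, and the ubiquitin promoter won't reproduce any induction after injury. Alternatively, the missense protein may compete with the wild type, the insertion or overexpression may itself impair regrowth, or a linked mutation may be responsible.

The quickest test is to amputate wild-type and heterozygous siblings, each with and without the transgene, alongside rescued homozygotes. Use eight to ten size-matched fish per group at 28 °C, cut at the same level, and measure at days three, seven and fourteen to separate delay from arrest. Keep the amputated tissue and collect day-three regenerates from extra fish for transgene-specific and endogenous qPCR. If you have an antibody, also compare total protein with and without the transgene, since abundant mRNA can yield little extra protein.

Low expression calls for two or three new insertions or the native promoter. Poor regrowth in transgenic wild types implicates the transgene, and a second insertion helps separate position from overexpression. Slow heterozygotes suggest interference or dosage sensitivity, so try rescuing a null. If all those look normal, outcross or test over an independent allele.

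Until then, don't treat the rescued fish as wild-type equivalents or claim a regeneration-specific role for the residue.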